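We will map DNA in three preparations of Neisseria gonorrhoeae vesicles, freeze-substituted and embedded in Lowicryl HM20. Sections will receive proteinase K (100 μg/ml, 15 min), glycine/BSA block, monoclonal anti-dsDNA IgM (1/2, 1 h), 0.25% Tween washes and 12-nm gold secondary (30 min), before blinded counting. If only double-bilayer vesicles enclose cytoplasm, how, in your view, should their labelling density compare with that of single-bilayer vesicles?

I first need to know how much DNA the antibody can reach. IgM barely penetrates HM20, so it samples the top few nanometres of a section roughly 70 nm thick. Proteinase K helps uncover DNA there, while the resin holds the structure. A 100 nm vesicle presents about 0.008 μm², so at a rough 10 to 100 particles per μm² over DNA-containing material, I would get about 0.1 to 0.8 particles per profile. Many DNA-containing vesicles will therefore be blank, but both classes face the same sampling limit. Gold crowding is unlikely at those counts, and antibody should be in excess, so I don't expect saturation to flatten the difference.

Next I wonder about DNA on the outside. Gonococci lyse and secrete DNA, which can stick to either vesicle type. The IgM and secondary can place gold roughly 20 to 30 nm from its target, comparable to a small vesicle's radius, so surface DNA can look internal. To erase the contrast, however, it would have to supply as much label per area as enclosed DNA does. A single 5 kb fragment is about 1.7 μm long, so even modest cargo gives a vesicle many chances to expose DNA at the cut face. Adsorbed DNA should mainly add rim labelling to both classes, narrowing the gap.

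The 1/2 dilution also gives me pause, although it is reasonable for a hybridoma supernatant. Nonspecific binding would have to approach the vesicle signal, which gold counts on bare resin and an irrelevant IgM control would reveal.

I expect clearly higher labelling density in double-bilayer vesicles, concentrated over the inner compartment, with single-bilayer vesicles near background or showing occasional peripheral gold. I would express counts per profile area, including blank profiles, and score rim and interior separately. DNase treatment of intact vesicles before freezing should reduce the rim label while sparing the interior signal.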